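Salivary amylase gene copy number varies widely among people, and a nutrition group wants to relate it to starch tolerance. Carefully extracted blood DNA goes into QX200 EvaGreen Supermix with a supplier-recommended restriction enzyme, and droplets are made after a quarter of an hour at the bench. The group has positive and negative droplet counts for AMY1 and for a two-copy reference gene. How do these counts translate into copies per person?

The enzyme's only chance to separate the copies came at room temperature, in PCR mix. That matters because droplets sample molecules. With negative fraction q, the mean number of target-bearing molecules per droplet is λ = −ln q, and apparent copy number is 2λ(target)/λ(reference).

An array of k copies contributes k molecules when fully separated, but only one when intact. The formula therefore undercounts unless cutting precedes partitioning, and replicates share the error.

A recommendation does not establish cutting. In this supermix, HindIII-HF and BamHI-HF can need 37 °C, whereas ScaI-HF cuts at room temperature. Support for this is narrow, so observe the digestion directly.

Choose an enzyme that cuts between repeats and outside both amplicons. Incubate 22 µL reactions (1× supermix, 5.5 U enzyme, about 140 ng DNA) for 15 minutes at each temperature. Run them on agarose with uncut DNA and a digest in the enzyme's own buffer, and adopt the condition matching that digest's smear. Since a smear does not prove that all k copies separated, confirm counts against predigested DNA. Finally, check that warming leaves blanks unchanged.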